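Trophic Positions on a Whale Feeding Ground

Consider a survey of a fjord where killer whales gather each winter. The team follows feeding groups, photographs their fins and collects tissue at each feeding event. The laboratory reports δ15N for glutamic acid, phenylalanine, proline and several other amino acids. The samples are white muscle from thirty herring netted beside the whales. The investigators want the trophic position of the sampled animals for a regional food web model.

The tissue comes from plankton-feeding fish, and this decides the calculation. In cetacean skin, the gap between glutamic acid and phenylalanine widens less per level than assumed, so a proline equation is worth testing despite its mixed record. Herring are among the ordinary aquatic consumers that the conventional calibration suits, whatever happens to be hunting them.

Apply TP = 1 + (Glu − Phe − 3.4)/7.6 to each fish, and propagate the uncertainty in the measurements and constants. As a routine check, confirm that the results lie around 3, as a zooplankton diet predicts.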